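Stir the brain pigment neuromelanin in solvent for two days, and only about a twentieth dissolves. Trace compounds clinging to it dissolve too, so they loom large in the NMR spectrum and get assigned to the pigment. Extract the same pellet again, and their peaks fade.

Photosynthetic complexes have passengers of their own. Loose carotenoid follows them through purification, and if mutant and normal samples carry unequal amounts, the mutation seems to have changed the built-in pigments. In both cases, whatever travels with a structure is taken for part of it.

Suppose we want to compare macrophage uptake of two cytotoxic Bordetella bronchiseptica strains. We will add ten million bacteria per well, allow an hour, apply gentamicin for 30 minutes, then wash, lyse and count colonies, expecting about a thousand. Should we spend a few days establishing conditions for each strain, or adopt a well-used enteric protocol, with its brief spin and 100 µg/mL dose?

Here, too, recovery with something is our only evidence of being within it, and a faint true signal is easily swamped by passengers. The macrophage is our pigment or complex, and surface bacteria that survive the drug are the loose material. We expect just 0.01% of input, so even 99.9% killing of that inoculum leaves ten times our signal. Uptake would look high, and different strains nearly alike.

So spend the days. Further washing won't clear adherent bacteria, and killing this species in 30 minutes can take about 1 mg/mL, ten times the enteric dose. That figure is thinly supported, so expose each full inoculum, without cells, to 0.25, 0.5, 1 and 2 mg/mL for 30 minutes. Wash, plate everything, and take the lowest dose that repeatedly leaves no colonies. Omit the spin, which hastens macrophage damage and lets gentamicin inside.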